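A hasty reader, seeing nanoparticles cross one lung cell culture late, would call its cells slow transporters. But cultures grown in air cover themselves with liquid of very different depths, and a deeper layer possibly delays the particles. Any performance figure can likewise reflect a side characteristic of the thing being judged.

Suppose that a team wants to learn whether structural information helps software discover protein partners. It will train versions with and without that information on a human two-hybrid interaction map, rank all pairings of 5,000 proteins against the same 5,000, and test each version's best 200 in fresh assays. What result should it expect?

The confirmation rate corresponds to crossing speed, and the side characteristic is a version's taste for pairing proteins with themselves. Such self-pairs, on the diagonal of the score table, interact far more often than others, by roughly fortyfold in a map like this. A version that favours them could therefore look better, in cross-validation and at the bench, even if it discovers hardly any partners. Structure could receive credit or blame that it hasn't earned.

The direction can't be foretold without inspecting the lists. Fortunately, while liquid depth remains only a suspect, this contribution can be identified pair by pair and removed. The team should count each version's self-pairs, then exclude the diagonal and training pairs and choose a new best 200 for testing. Self-pairs should be assessed separately. Structure can be said to help partner discovery only if its advantage holds among pairs of different proteins.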